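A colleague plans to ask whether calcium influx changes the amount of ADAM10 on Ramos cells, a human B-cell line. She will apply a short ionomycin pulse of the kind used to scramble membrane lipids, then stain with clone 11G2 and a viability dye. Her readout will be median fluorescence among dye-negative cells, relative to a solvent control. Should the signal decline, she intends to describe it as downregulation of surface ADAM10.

The plan needs one extra comparison before a decline could be interpreted. In CEM cells made apoptotic with staurosporine, 11G2 staining almost disappears while ADAM10-dependent release of CD43 goes up. One unproven explanation is that exposed phosphatidylserine pulls the disintegrin domain, where 11G2 binds, against the membrane. Ionomycin can expose that lipid without apoptosis, so she should find out how the stain behaves under her conditions.

1. She should add annexin V and a live-cell active caspase-3 probe, defining healthy cells as negative for both. Her viability dye alone will miss early apoptosis.

2. Within the dye-excluding gate, she should compare 11G2 on annexin V-positive and annexin V-negative cells. If the positive cells stain just as well, she can continue with 11G2 and skip the remaining steps.

3. If they are dimmer, she should record a loss of 11G2 staining and bring in a knockout-validated antibody to an extracellular site outside the disintegrin domain. This is the essential addition, because repeating the original stain can never separate concealment from removal. The two antibodies go on parallel aliquots of intact cells, ahead of any fixative or detergent.

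4. For each antibody, she should compute (annexin-positive signal − annexin-positive background) / (healthy signal − healthy background).

5. If only the 11G2 value is reduced, the evidence favors masking, and the other antibody becomes her first candidate for a replacement.

6. If both values are reduced, she should suspect removal but allow for two hidden epitopes. She can try sorting intact cells by annexin V, biotinylating the surfaces of equal numbers on ice, and immunoblotting the streptavidin-captured material for mature ADAM10. An undiminished band in the annexin V-positive fraction would mean dropping the downregulation claim, while a weaker band would let her make it.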